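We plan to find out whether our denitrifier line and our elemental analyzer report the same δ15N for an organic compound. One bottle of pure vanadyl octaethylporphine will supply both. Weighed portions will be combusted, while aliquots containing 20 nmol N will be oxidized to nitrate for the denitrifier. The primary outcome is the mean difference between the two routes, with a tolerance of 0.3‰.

Preparation. Aliquots will be dried under high-purity N2 and digested in 0.05 M persulfate in 0.5 M NaOH (1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL). Initial autoclave settings, taken from bulk particle work, will be 120°C for 55 min. This reagent turns nearly all of this porphyrin's nitrogen into nitrate without the customary UV pretreatment. Irradiating by habit would cost 6 h and add solvent nitrogen, about 0.13 nmol per mL, to just one side of our comparison.

Preliminary check. To verify performance at our load, half of a set of 20 nmol aliquots will receive 6 h of UV in dichloromethane. Both halves will be dried and digested together. Each will be corrected with blanks that followed all of its steps.

Decision rule. Lower nitrate recovery or shifted δ15N in the unirradiated half will mean retaining UV. If yields agree within 5% and δ15N within 0.2‰, our chosen limits, the instrument comparison will use unirradiated digests.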